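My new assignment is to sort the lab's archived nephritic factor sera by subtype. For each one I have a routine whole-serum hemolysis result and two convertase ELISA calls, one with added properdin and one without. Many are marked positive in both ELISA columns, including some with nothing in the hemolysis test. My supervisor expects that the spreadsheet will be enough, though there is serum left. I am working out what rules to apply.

I'm tempted to translate two positive ELISA calls into "independent," but an inhibited antibody can produce the same pair. It may keep binding at modest properdin concentrations while showing no stabilization in whole serum. That makes my hemolysis-negative samples especially worth retesting.

The missing measurement is function without properdin. I'll supplement each serum with an equal volume of normal serum, build convertases on rabbit red cells under C5 blockade, and develop lysis afterward, running it with and without a properdin inhibitor. Controls must reach background first, so I'll read near 50 and 60 minutes with inhibitor, and 30 and 40 otherwise. My score is mean lysis divided by the matching normal pool's. Positive means over three standard deviations above that condition's healthy-donor mean, after checking donors for outliers.

Only sera active both ways go under "independent." Those needing the inhibitor are inhibited, and those silenced by it are dependent. I'll confirm with purified immunoglobulin and titrate properdin in the ELISA beside typed references. Titration thresholds aren't validated, so function settles disagreements.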